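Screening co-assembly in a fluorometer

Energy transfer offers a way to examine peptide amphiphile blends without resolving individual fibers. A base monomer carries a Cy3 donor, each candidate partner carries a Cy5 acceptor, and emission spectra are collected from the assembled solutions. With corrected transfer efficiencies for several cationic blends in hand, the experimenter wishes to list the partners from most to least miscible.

Measure every blend with donor and acceptor in both arrangements, and establish the order with dye-free material. Transfer reports the proximity of the conjugates, which may distribute differently from their parent monomers. A few mole percent of dye can matter even far from the β-sheet region, and keeping the donor on the base monomer need not cancel the effect. Its size in a fluorometer cannot be predicted, so test it as follows.

1. Make Cy3 and Cy5 conjugates of every monomer. Premix each blend in hexafluoroisopropanol, dry it and redissolve it in dilute acid.

2. Add base slowly until circular dichroism (CD) near 220 nm stops changing. Residual micelles would distort the later measurements.

3. Record transfer for both arrangements at matched donor and acceptor loadings. Do not average them. If the arrangement affects efficiency about as much as the partner does, or rearranges the list, fluorescence cannot supply the order.

4. Collect plateau CD for unlabeled blends at several ratios and one total concentration. Subtract xθA + (1 − x)θB, the pure signals weighted by mole fraction. A remainder larger than replicate error points to mixing. No remainder points to segregation, provided that the pure signals differ clearly.

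5. Dilute unlabeled equimolar blends and pure polymers 100-fold into D2O, verifying that fibers survive. Using monomers of distinguishable mass, track each fully deuterated fraction by mass spectrometry over minutes to days.

6. Fit f(t) = 1 − a·exp(−k₁t) − (1 − a)·exp(−k₂t), where a is the fast fraction and k₁ and k₂ are the fast and slow rate constants. Mixing draws the two monomers' kinetics together. Segregation leaves them distinct, even if both slow.

Report the qualitative order on which CD and exchange agree, remembering that neither gives block length. Energy transfer adds support if both arrangements reproduce that order.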